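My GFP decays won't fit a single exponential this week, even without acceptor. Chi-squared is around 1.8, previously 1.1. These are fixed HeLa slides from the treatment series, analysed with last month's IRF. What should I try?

Measure a fresh IRF first, since a small drift in timing or pulse shape could easily explain this. Use the same objective and settings, with fluorescein quenched in saturated potassium iodide, or urea crystals for two-photon excitation. Also record dilute fluorescein at about pH 10, which should fit a single exponential near 4 ns. For existing data, try freeing the IRF shift. Residuals concentrated around the rising edge point to the IRF.

If fluorescein fits but GFP doesn't, suspect the slides. Reimage one that fitted well last month, and look at untransfected cells and empty areas in both vehicle and treated samples. Extra signal only after treatment suggests compound fluorescence, while a change across the batch suggests fixative or mountant. In that case, use fresh formaldehyde, wash well and compare with a coverslip in PBS.

If fluorescein also fails with the new IRF, check for room light and reflections, and lower the count rate to about 1% of the laser repetition rate to exclude pile-up.

Compare photon counts and binning with last month's too. Fixed GFP isn't perfectly monoexponential, so more photons can raise chi-squared with nothing wrong. Hold off adding a second component until you know the cause, as it could later be mistaken for FRET.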